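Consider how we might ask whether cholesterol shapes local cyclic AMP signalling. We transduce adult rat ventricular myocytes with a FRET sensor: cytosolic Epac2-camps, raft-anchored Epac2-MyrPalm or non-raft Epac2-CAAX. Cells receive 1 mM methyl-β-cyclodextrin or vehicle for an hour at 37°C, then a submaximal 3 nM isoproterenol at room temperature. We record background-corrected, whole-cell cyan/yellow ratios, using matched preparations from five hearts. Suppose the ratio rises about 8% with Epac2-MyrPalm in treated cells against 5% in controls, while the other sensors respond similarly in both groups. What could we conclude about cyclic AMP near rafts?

I'm tempted to read a larger ratio change as more cyclic AMP, but what does that assume? Epac2-camps was developed as a soluble sensor, dilute enough that each cyan donor transfers energy almost solely to its own yellow partner. Comparing percentage changes relies on the same resting state and dynamic range in both groups.

Epac2-MyrPalm may not meet that condition. Its anchor concentrates it in cholesterol-dependent domains, where neighbouring sensors can exchange energy and packing can constrain their movement. Extracting cholesterol can disperse them, changing both the starting ratio and the response to binding. How much would it take? If the full range widened from, say, 10% to 16%, responses of 5% and 8% would both mean half-maximal activation. That is a substantial change, but a credible one when the treatment acts directly on the sensor's surroundings. The other sensors argue against a general optical artefact or a cell-wide rise, but neither depends on rafts in this way. An effect confined to MyrPalm is just what a sensor artefact would produce.

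I also wonder whether the sensor still samples the same place. An hour at 1 mM should remove only part of the cholesterol, so I wouldn't expect rafts to vanish. Some redistribution is likely, though, and a whole-cell ratio would conceal it.

So I could conclude that cyclodextrin enlarges the MyrPalm response, but not that cyclic AMP rises more near rafts. To separate these, I would finish each recording with saturating isoproterenol or forskolin plus IBMX, express the 3 nM response as a fraction of that cell's maximum, and compare resting ratios and sensor localisation. If the maximum also grows about 1.6-fold, the sensor's range explains the result. If the normalised difference persists with similar baselines, and cholesterol-loaded cyclodextrin fails to produce it, I would accept a cholesterol-dependent increase in cyclic AMP around that sensor.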